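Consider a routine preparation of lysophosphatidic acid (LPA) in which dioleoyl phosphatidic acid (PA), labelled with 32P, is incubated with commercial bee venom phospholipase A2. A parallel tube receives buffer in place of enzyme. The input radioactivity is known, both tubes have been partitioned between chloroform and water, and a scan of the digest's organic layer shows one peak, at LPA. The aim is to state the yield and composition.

Counts track phosphorus, so the balance must include every place phosphorus can go:

input = PA + organic LPA + aqueous LPA + inorganic phosphate.

An organic scan sees only the first two terms. The last arises because the enzyme preparation can strip phosphate from LPA, leaving one invisible monoolein for each phosphate freed. Zero PA therefore does not imply that LPA equals input.

Count both layers, and resolve aqueous LPA from phosphate by chromatography. With phosphate counts P in the digest, B in the buffer tube and input T, the dephosphorylated fraction is f = (P − B)/T.

Provided all PA went through LPA, every molecule released one oleic acid. Before handling losses, it follows that:

LPA : monoolein : oleic acid = (1 − f) : f : 1.

Test this on a primuline-stained plate developed in hexane/diethyl ether/acetic acid (60:40:1), with monoolein, diolein and oleic acid references. Diolein would suggest direct dephosphorylation of PA, undermining that assumption. The recovered yield is simply total organic LPA counts divided by T.

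Contaminating phosphatase is the presumed cause, on qualitative evidence, so determine f for each lot.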